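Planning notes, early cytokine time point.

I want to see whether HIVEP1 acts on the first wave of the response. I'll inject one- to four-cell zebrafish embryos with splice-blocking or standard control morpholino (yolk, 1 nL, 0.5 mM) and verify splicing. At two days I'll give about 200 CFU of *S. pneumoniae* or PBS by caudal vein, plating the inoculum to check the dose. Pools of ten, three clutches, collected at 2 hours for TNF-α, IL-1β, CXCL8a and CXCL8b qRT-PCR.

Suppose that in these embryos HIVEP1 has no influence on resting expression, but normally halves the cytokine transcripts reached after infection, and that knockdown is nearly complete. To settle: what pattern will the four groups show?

A splice-blocking morpholino pairs with pre-mRNA and prevents correct processing. Delivered to the yolk this early, it spreads through the embryo and generally remains effective at two days. One nanolitre at 0.5 mM is 0.5 pmol, roughly 4 ng, which is an ordinary dose.

Could the injection itself inflame the embryos enough to distort the comparison? The wound is two days old by challenge, and controls receive the same injection and amount of the same chemistry. The caudal vein puncture is also shared by all four groups. A sequence-specific reaction would have to be substantial to obscure a twofold effect, and should show up as raised cytokines in the knockdown PBS group. Nothing here suggests one, so I expect the straightforward pattern.

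The two PBS groups will be low and about equal. Infected controls will rise above that baseline for each transcript that has responded by 2 hours. Infected knockdown embryos will be highest, at about twice the infected control level, or slightly less if some HIVEP1 remains. That is roughly one cycle earlier in qPCR after reference-gene normalisation.

TNF-α, IL-1β, CXCL8a and CXCL8b may differ in how strongly they are induced, and clutches will scatter around the twofold ratio. I'll analyse log expression with clutch as a block and test the morpholino-by-infection interaction. Equal baselines with a higher infected level is the pattern expected if HIVEP1 restrains the first wave.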